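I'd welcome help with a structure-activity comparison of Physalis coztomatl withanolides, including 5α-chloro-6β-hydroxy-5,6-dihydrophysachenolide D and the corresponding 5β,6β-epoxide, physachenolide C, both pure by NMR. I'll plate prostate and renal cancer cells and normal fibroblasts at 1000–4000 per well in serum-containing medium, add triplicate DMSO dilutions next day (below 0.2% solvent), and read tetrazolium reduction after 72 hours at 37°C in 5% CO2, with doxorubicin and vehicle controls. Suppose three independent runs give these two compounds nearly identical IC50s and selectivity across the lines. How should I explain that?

Matching profiles would suggest that the chlorohydrin and epoxide are equally effective groups, provided each survives the assay. Here, however, the 5α-chlorine and 6β-hydroxyl are trans-diaxial, ideally aligned for the oxygen to displace chloride. The product of that ring closure is exactly your other compound, physachenolide C.

Base promotes this reaction, and 72 hours at 37°C near pH 7.4 gives it considerable opportunity. I can't specify the rate, but a half-life of even a day would convert nearly 90% by readout. NMR purity tells you only what went in. Conversion would also explain why both potency and selectivity match across every line.

Incubate the chlorohydrin in complete medium under assay conditions and follow both compounds by LC-MS at roughly 0, 2, 8, 24 and 72 hours, using a neutral or mildly acidic workup and the epoxide as a standard. If conversion is slow, compare short exposures followed by washout.

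The likeliest explanation is that the chlorohydrin acts as a precursor of physachenolide C, so don't assign it equal intrinsic activity unless it proves stable.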